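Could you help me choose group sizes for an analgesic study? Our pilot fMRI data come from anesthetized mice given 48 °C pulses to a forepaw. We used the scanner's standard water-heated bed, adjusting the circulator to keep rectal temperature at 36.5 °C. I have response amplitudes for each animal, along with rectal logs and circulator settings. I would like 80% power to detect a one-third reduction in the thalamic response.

First establish whether your pilot included a second painful stimulus. A bed that maintains core temperature through one small contact can reach 44–47 °C there, while the back sits near 35 °C. That could inhibit forepaw responses, and your drug might act on both inputs. More mice would not separate them.

1. Recreate the pilot's bed, coil and water settings. Using fiber-optic probes calibrated in the magnet, record separate contact temperatures over the pipes, mid-trunk and chest once core is stable. Also measure back, scalp, air and stimulated paw.
2. If bed contact exceeds about 39 °C, move to a grid in a chamber with 36 °C air and separately heated floor and shell. Keep rectum, belly and back within about 0.5 °C of target.
3. If warming changes, repeat the pilot. Its effect on BOLD is untested, so you cannot rescale the old amplitudes.
4. Calculate mice per group as roughly 16 × (SD/Δ)², for two-sided α = 0.05, where Δ is one-third of the mean response in the verified setup.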